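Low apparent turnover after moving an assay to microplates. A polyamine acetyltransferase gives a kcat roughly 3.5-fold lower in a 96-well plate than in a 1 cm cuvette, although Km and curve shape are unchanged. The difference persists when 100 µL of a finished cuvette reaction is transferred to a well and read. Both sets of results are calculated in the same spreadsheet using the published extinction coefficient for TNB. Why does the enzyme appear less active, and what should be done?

The spreadsheet is almost certainly applying a 1 cm path length to the plate readings. In a standard 96-well plate, 100 µL is only about 0.29 cm deep, so the same TNB concentration gives about 3.5-fold less absorbance. The transferred reaction confirms that the difference arises in the measurement, since its product had already formed. Scaling every rate by the same factor lowers kcat while leaving Km and curve shape unchanged, so there is no sign of anything wrong with the enzyme.

Add a path length term to the spreadsheet, calculating concentration as absorbance divided by the product of the extinction coefficient and path length. With 14,150 M⁻¹ cm⁻¹ for TNB at 412 nm and a 0.29 cm path, an absorbance change of 0.100 corresponds to about 24 µM, compared with 7.1 µM in the cuvette. To obtain the actual path in centimetres, divide the blank-corrected plate absorbance of the transferred sample by its blank-corrected cuvette absorbance. Existing results can simply be recalculated, provided the volume and plate type were the same.

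For future runs, include fresh CoA or cysteine standards, from 0 to about 100 µM, with DTNB in the same buffer and final volume as the reactions. Their slope converts absorbance directly to concentration and also accounts for the meniscus and for a filter that is not exactly at 412 nm. The reader's automatic path length correction is a reasonable alternative, but make sure the spreadsheet does not then correct a second time. Recalibrate whenever the volume, plate type or detergent content changes.

After correction, the two kcat values should agree within normal experimental scatter. If a modest gap remains, check the temperature of the liquid in the wells, since plates warm more slowly than a thermostatted cuvette.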